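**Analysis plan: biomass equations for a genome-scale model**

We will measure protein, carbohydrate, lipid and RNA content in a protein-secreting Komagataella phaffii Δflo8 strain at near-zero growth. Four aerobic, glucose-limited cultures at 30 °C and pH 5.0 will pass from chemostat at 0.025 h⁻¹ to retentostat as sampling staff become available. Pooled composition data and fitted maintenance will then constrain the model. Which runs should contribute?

The usual rule would pool every run that completed five volume changes, but that admits cultures with different histories. In this strain, an 18-day chemostat nearly doubles subsequent maintenance relative to a 12-day one, and lowers viability and biomass yield. Whether or not composition also shifts, the model would inherit that higher glucose demand.

We will therefore book staff before inoculation and switch all four cultures on chemostat day 12. Delayed runs will be analyzed separately, even if all four are equally late. Composition and maintenance inputs will both come from the on-schedule runs.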